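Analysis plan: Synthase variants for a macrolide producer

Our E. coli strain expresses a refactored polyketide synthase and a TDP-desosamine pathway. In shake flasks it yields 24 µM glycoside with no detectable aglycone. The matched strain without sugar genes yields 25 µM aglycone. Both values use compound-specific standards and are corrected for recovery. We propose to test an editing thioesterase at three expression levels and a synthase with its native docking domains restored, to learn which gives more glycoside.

Complete conversion can conceal a sugar supply problem when introducing the sugar genes has sharply reduced total polyketide output. In that case, deleting competing TDP-sugar pathways comes first. Here, glycoside plus aglycone is 24/25, or 0.96, of the output without sugar genes. Essentially nothing has been lost, so the synthase work will proceed as proposed.

1. Grow the parent and all four variants from three independent colonies each. Use the same medium, induction conditions and harvest time, and randomize shaker positions.

2. Record final cell density, then extract equal volumes of whole culture with an internal standard. Include spiked blank cultures to confirm recovery of both compounds.

3. Quantify glycoside and aglycone against their own calibration curves, because the amino sugar affects ionization and partitioning. Randomize injection order, and dilute and repeat any sample above the top standard.

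4. Use absolute molar glycoside titre as the primary outcome. Report residual aglycone, total molar output and cell density as secondary outcomes. Exclude cultures only for documented contamination or handling failure.

5. Compare log-transformed titres with the parent by one-way analysis of variance and Dunnett's test. Show every replicate, along with fold changes and 95% confidence intervals. Gains are likely to be below twofold, so treat wide intervals as inconclusive.

6. Repeat promising variants on another day with fresh cultures. If both types of change help, combine the best thioesterase level with the restored docking domains and compare that strain with each single change in triplicate.

7. Check whether the improved synthase has outrun glycosylation. Look for free aglycone, and repeat the molar output comparison against a strain with the same synthase changes but no sugar genes.

8. Adopt the strain with the highest reproducible glycoside titre. Retain the parent if no improvement is confirmed.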